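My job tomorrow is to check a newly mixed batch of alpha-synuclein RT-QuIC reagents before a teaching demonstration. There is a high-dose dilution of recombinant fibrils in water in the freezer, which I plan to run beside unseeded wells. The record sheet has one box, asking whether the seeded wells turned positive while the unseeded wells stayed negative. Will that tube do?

Freezing fibrils in water can shorten their lag, especially at low doses. That matters when someone converts lag to seed mass or compares timings between fresh and thawed standards.

My sheet asks only whether the reagents amplify seeds. A high dose should turn positive in working reagents whether fresh or thawed, and an earlier rise would earn the same tick. The unseeded wells receive nothing from that tube, so its history cannot affect them.

I'll thaw it, run the plate as usual, and pass the batch if only the seeded wells rise.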